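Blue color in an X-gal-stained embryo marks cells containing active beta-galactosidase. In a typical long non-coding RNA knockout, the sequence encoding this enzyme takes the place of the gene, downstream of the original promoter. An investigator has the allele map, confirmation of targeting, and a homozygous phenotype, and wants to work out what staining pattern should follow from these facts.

A phenotype requires only disrupted function. Staining requires transcription, RNA processing, and translation, which may depend on sequences beyond the promoter. Enlarging a deletion can therefore secure the null while losing the reporter. Hotair illustrates the separation: near-complete replacement from exon 1 and replacement from exon 2 share a phenotype, but only the second reports. The mechanism is untested, and failure is directly established only there. It follows that you should map the breakpoints, predict from that exact allele's record, and check staining against wild-type RNA. If you need both outcomes, build both alleles.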